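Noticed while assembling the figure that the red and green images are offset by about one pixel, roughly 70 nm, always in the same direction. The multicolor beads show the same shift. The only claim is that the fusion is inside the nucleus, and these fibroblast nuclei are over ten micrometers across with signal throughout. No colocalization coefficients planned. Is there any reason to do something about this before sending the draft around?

No, send the draft. A 70 nm offset is below the resolution of conventional light microscopy and less than 1% of the width of these nuclei, so it cannot change whether a signal that fills the nucleus is inside it.

The beads showing the same shift tells you that it comes from the instrument. A small, constant displacement between colors is common and usually reflects slight differences in filter alignment or chromatic aberration. You don't need to reacquire or realign anything for this figure.

Keep the bead images with the raw data, in case anyone asks. Registration would only become worthwhile if you later used these images to measure colocalization, distances between small puncta or position relative to the nuclear envelope. In that case, you would apply the shift measured from the beads to one channel in every image and mention it in the methods.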